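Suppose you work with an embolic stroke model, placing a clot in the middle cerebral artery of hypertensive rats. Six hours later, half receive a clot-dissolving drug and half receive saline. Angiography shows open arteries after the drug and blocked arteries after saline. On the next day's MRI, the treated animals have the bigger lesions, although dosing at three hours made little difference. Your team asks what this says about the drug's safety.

You cannot call it toxic yet, because your groups differ in both drug and blood flow. Staying blocked is not necessarily the worst outcome. With a snare in spontaneously hypertensive rats, reopening at six hours can enlarge one-day infarcts by about half, even when earlier reopening changes nothing.

So add a mechanical occlusion experiment with three groups: permanent, six-hour release with vehicle, and six-hour release with drug. The first two isolate reflow, and the last two isolate the drug. Laboratories get mixed results, so measure whether and when your own model overshoots.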